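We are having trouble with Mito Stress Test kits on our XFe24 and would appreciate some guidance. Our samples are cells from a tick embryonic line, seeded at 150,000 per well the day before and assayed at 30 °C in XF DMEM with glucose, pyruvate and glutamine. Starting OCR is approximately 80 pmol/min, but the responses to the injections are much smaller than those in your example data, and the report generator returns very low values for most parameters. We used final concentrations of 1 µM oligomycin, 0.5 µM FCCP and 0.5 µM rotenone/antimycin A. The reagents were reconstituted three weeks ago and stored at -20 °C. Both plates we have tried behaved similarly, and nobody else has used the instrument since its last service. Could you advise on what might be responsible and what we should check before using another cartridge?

The likeliest causes are doses unsuited to tick cells and deteriorated reagents, since the kit is intended for use on the day of reconstitution.

1. Check your existing traces. A large rotenone/antimycin drop with little FCCP response suggests FCCP needs titrating. Uniformly weak responses suggest reagents, delivery or slow uptake.
2. Confirm that the ports emptied and the cells stayed attached. For 500 µL wells, load 56, 62 and 69 µL of 10× solutions.
3. With fresh reagents, use one plate to test FCCP at 0.25 to 4 µM, oligomycin at 1 to 3 µM and rotenone/antimycin at 0.5 to 2 µM. Allow five or six cycles per injection at 30 °C.
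4. Include a few mammalian wells. If only those respond, try medium closer to your cells' culture formulation and osmolarity.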